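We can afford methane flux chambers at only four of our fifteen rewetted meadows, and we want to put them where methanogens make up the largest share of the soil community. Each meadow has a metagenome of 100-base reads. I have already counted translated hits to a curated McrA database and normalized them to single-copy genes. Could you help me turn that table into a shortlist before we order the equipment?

Validate the ranking first. When carriers are rare, short reads from other proteins can swamp a marker despite careful curation, sending your chambers to the wrong meadows. Count mcrB and mcrG too, since the enzyme needs all three subunits. Correct each count for gene length and copies per carrier, and normalize as before. Shortlist meadows where the three are high, roughly equal and assigned to the same lineages, and check that each gene orders the sites similarly. Where they conflict, keep all three figures and rank tentatively on the lower ones that match plausible methanogens.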